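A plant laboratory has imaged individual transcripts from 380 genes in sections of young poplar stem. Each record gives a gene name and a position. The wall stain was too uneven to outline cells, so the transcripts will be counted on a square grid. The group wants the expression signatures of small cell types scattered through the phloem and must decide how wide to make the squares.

Let A be the amount of one cell type in a square, in cell equivalents. Suppose two markers each yield r detected transcripts per cell, with independent Poisson sampling. Their covariance is r²Var(A), and each has variance rE(A) + r²Var(A). Their correlation is therefore rF/(1 + rF), where F = Var(A)/E(A).

For randomly scattered cells, F is roughly the fraction of a cell that a square captures. Cell-sized squares cut cells into fragments, so with modest r the correlation weakens. This probably explains why independent component analysis (ICA) can return single genes as sources. Wider squares capture more complete cells, and ICA can unmix the neighbors they include.

The width should therefore be judged by genes per component. Grid at 10, 20, 30, 40, 60 and 90 µm, apply sctransform, and fit about 100 components. Count genes with |loading − mean|/SD ≥ 3 within each. Plot the fractions with one such gene and with at most three, and stay safely above their sharp rise while still resolving the phloem. About 40 µm is a starting guess that this sweep must confirm for poplar.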